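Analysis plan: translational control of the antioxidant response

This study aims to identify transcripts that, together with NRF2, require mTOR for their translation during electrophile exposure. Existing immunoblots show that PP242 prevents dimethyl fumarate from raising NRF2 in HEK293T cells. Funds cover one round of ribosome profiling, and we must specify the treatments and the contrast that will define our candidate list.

The usual first choice would be to profile activator-treated cells with and without PP242. That contrast would credit mTOR with everything the compound does. PP242 can abolish NRF2 induction in this line while Torin1, rapamycin and starvation spare it, so its action is probably off-target, however short NRF2's half-life. Because the evidence is sparse and varies between laboratories, sequencing will wait for our own check.

We will cross four hours of dimethyl fumarate or solvent with vehicle, PP242, Torin1 (initially 250 nM), rapamycin (50 nM) and serum/amino acid deprivation, under identical oxygen. PP242 and Torin1 will be titrated to equivalent loss of phospho-S6K and phospho-4E-BP1. Induction, defined as loading-normalized NRF2 with activator minus that without, will be tested against vehicle for each treatment.

Torin1, the independent active-site inhibitor, governs the decision. If it also blocks induction, we will seek genetic confirmation and profile with both drugs. Otherwise, we will drop NRF2 as our mTOR-dependent reference. Reduced global translation under PP242 will not count as identifying its target.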